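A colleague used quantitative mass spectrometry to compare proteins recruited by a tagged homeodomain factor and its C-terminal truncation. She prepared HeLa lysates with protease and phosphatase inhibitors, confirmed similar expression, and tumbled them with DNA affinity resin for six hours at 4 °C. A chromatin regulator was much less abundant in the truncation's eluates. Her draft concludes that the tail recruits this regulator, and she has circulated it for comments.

The conclusion requires that the truncated factor remained intact for six hours, which the expression check cannot show. A deletion can make a protein vulnerable to degradation in cold lysate, and her inhibitors give little protection against the proteasome. Less surviving bait would yield fewer regulator peptides even if binding were unchanged. Scaling to bait intensity cannot repair a sample in which most of the bait is gone. I recommend the following repeat.

1. Protect every sample, including controls. Keep the existing inhibitors and add fresh MG-132 at lysis to 20 µg/mL, about 42 µM. Use 2 µL of a 10 mg/mL DMSO stock per milliliter, and supplement dilution and binding buffers equally.

2. Verify protection before booking the spectrometer. Incubate small reactions with MG-132 or DMSO alone. Blot the whole mixture, resin included, at the outset and at six hours, probing for the shared tag and the regulator.

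3. Divide each ending signal by its starting signal. Both baits and the regulator should give about one. If they do not, cut the incubation time or modify the inhibitors.

4. Confirm that the resin carries a site that supports recruitment. Configuration can matter, as with Oct4, which recruits Jade1 better on a dimer site than on a simple octamer. Keep binding and wash conditions identical between samples.

5. Quantify the regulator in each input, since the constructs may affect its abundance differently. Calculate eluted over input regulator, subtract that ratio for lysate without tagged bait, and compare at similar bait recovery. If inputs diverge widely, supply equal amounts of separately expressed regulator.

The basis for this dose is a single, thinly documented Oct4 construct, so her pilot should determine whether MG-132 stays in the protocol. Protection would not prove proteasome involvement, because the compound also inhibits calpains and some cathepsins. Nor will it replace protein lost before lysis. If a stable, well-captured truncation still recovers little regulator, her claim will be much stronger.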